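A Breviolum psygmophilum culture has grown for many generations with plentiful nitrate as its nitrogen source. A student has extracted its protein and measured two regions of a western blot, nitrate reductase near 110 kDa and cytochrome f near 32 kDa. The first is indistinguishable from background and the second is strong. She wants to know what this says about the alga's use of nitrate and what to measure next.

Write the background-corrected signal as S = kNE, where N is the number of cells loaded, E is enzyme per cell, and k covers extraction and detection. A band appears only when S exceeds a threshold T. A blank therefore means only that E is at most T/(kN).

Growth sets a different condition, namely that enough active enzyme exists to meet nitrogen demand. Nothing forces that amount above the blot's threshold. A small, sufficient pool is an untested explanation, but it shows how assimilation, a working assay and a blank can coexist.

Loading is limited, so the practical way to raise S is to raise E, which surges when starved cells meet nitrate. Hence she should remove nitrogen for four days, take a baseline, and restore 500 μM nitrate. Ammonium and darkness both lower E, so she should exclude ammonium and supply about 150 μmol photons per square metre per second. She should extract promptly at three and six hours, piloting these times for her strain.

Dividing S by the cytochrome f signal corrects for N, and purified plant enzyme checks detection. Since E includes inactive protein, measuring assimilation still takes activity or isotope assays.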